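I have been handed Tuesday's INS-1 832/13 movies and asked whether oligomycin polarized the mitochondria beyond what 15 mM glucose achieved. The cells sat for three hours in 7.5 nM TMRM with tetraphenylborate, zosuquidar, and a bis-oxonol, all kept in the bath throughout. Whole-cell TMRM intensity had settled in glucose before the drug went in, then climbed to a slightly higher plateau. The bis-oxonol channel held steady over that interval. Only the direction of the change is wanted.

Can I trust whole-cell intensity here? Oligomycin causes trouble with quenched rhodamine 123, where the reading assumes constant mitochondrial brightness and any dimming passes for hyperpolarization. But these cells were in 7.5 nM TMRM, which does not quench. Their brightness follows how much dye they accumulate, so that assumption never enters.

I will use ordinary cell outlines, subtract background, and compare the plateaus before and after the drug. The steady bis-oxonol signal argues against a plasma membrane explanation for the extra uptake. I will report the rise as further mitochondrial hyperpolarization, without assigning millivolts.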